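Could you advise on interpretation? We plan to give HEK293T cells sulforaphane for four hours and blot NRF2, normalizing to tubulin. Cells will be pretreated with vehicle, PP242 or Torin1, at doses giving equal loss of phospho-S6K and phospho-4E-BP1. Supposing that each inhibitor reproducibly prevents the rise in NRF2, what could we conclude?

You would be inferring a protein's role from a drug's effect, which misleads when the drug works through something else. In your cells, PP242 can prevent NRF2 induction when Torin1, rapamycin and starvation do not, probably off-target. Labs differ on this, so it needs checking in each system.

That warning, however, depends on PP242 acting alone. In your supposed result, Torin1, a chemically distinct inhibitor of the same active site, agrees with it at matched suppression. Your design already contains the check.

Read it in the ordinary way. Subtract each treatment's unstimulated NRF2 from its stimulated value, compare those increases directly with vehicle, and report that mTOR plausibly contributes. Then proceed to genetic confirmation, as for any inhibitor finding.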